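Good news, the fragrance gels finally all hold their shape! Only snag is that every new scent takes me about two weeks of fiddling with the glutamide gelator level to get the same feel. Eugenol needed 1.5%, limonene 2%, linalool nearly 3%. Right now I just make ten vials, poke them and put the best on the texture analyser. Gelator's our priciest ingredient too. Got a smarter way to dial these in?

I'd swap the ten vials for a calibration curve. For each scent, make 1.5, 2.25 and 3.5% gels with identical jars, fragrance loading and cooling, and run them all on the texture analyser after 24 hours. Plot log firmness against log concentration, read off the level matching your favourite gel, and confirm in duplicate. That should take about three days.

Keep the curves, since similar scents may then need only one trial and a correction. Alcohols like linalool probably need more because they compete for the gelator's hydrogen bonds and keep more of it dissolved.

To save gelator on those, try slightly less fragrance, or replace some with a nonpolar carrier such as an isoparaffin. Check scent throw and watch for sweating over a week somewhere warm before committing.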